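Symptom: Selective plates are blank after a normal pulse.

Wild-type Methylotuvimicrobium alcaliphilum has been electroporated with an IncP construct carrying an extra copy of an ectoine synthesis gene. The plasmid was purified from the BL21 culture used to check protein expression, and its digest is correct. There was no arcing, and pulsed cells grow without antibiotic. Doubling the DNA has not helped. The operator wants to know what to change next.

The likeliest cause is the E. coli host. BL21 and other B strains have Dam methylation but naturally lack Dcm, and plasmid without Dcm marks can fail completely in M. alcaliphilum. The marks may shield sites that the recipient cuts, although this is unproven. Extra DNA or a stronger pulse only delivers more of the same unsuitable material.

1. Remake the plasmid in a Dam⁺ Dcm⁺ host such as TOP10 or DH10B before changing anything else. This is the step that matters most. Avoid JM110 and INV110, even though their unmethylated DNA works better in many other bacteria.
2. Trace the source of every other preparation you plan to use, and replace any from an unsuitable or unrecorded host.
3. Pulse three aliquots, using the new construct, a known replicating vector from the same host, and no DNA. If only the known vector gives colonies, examine the construct and its preparation. If the no-DNA plate grows, correct the selection.
4. Keep the DNA source constant while comparing wash buffers, voltages and recovery times. Start with overnight recovery without antibiotic, and test shorter and longer periods.
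5. Run each condition about three times. Divide the colony count by the product of micrograms of DNA and fraction plated, and check transformants by PCR.
6. If IncP vectors still establish poorly, consider a recipient cured of its native plasmid, which may compete with them. Curing can improve conjugation by roughly two orders of magnitude, but a gain in electroporation is only inferred. Spending a month on conjugation into the same wild type may leave this obstacle in place.

The host recommendation rests on little evidence, and the warning about BL21 follows from its genotype. Check it by pulsing equal amounts of the old and new preparations together. Measure efficiency in your own strain, and do not assume that other methanotrophs share this preference.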